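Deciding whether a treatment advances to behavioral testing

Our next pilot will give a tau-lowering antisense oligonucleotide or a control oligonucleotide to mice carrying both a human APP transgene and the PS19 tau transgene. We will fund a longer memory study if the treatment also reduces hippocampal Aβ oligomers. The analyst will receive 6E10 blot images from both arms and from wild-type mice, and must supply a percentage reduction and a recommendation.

1. Obtain a separate intensity for each band, and build oligomer totals without full-length APP or anything near 55 kDa. PS19 hippocampus produces a 55 kDa band in the absence of human APP, so a wild-type comparison cannot validate it. If it is tau, as seems likely but is unproven, lowering tau could masquerade as lowering Aβ. Mouse IgG is the other candidate.
2. Calculate the reduction as 100 × (1 − treated mean ÷ control mean), using loading-normalized totals. Note the exclusion, since real Aβ could share that position.
3. If the recommendation hinges on the omitted band, request duplicate blots of experimental, matched PS19-only and wild-type lysate, equally loaded and exposed, with 6E10 left off one. These show which antibody generates the signal, but cannot establish that it is tau.
4. Follow secondary-only signal with IgG depletion and another blot. Follow 6E10-dependent signal in PS19-only lysate with tau and mock depletions. Even if controls are clean, require an end-specific Aβ antibody, because 6E10 binds APP fragments too.
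5. Make the funding recommendation from the total in step 1 unless the band has been identified as Aβ.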